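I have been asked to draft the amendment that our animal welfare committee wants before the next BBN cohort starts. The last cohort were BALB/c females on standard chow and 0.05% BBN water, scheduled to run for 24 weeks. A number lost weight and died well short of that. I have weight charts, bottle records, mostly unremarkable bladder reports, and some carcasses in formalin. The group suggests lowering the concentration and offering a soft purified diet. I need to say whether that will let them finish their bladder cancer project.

A quick amendment would blame BBN toxicity for what were most likely cancer deaths. Chow-fed BALB/c females on this dose develop urothelial carcinoma of the renal pelvis or ureter, at a rate approaching nine in ten evaluable mice by weeks 17–20. Fewer than a fifth get bladder cancer, so the quiet bladder reports cannot reassure me.

First, I need the missing tissue. I will request both kidneys and both entire ureters from every carcass, with pelves and ureters sectioned even if they look healthy. Tumors often affect just one side. Normal comparison tissue must come from untreated mice, since the opposite side also carries DNA damage and mutations.

Next, I will match slides to records. Invasive upper tract tumor in a declining mouse with normal water intake supports my attribution. Without both, I must look for other causes. Obstruction and kidney failure are plausible mechanisms, but I cannot call them proven.

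Then I will report each site separately. Upper tract incidence is (left-positive + right-positive − bilateral) ÷ mice examined. For the lower bound, I divide cases by all mice, examined or not. For the upper bound, I add unexamined deaths to that numerator.

The amendment follows from this. A bladder project should use C57BL/6 males. If the group keeps BALB/c females, it becomes an upper tract project ending near week 17, with allowance for losing perhaps a third early. Checks for weight loss, hunching, and bloody urine start in month one, because invasion can begin by about two months. Every mouse, including any found dead, has its kidneys, ureters, and bladder collected.

I will also specify one diet. Purified feed can suppress upper tract tumors while leaving bladder cancer possible, so it could change the model itself. No single nutrient or microbial change is an established explanation.

Finally, the evidence is slim, the cause of early deaths is inferred, and the rates may not hold at a lower dose. I will propose a pilot with our supplier and chow.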